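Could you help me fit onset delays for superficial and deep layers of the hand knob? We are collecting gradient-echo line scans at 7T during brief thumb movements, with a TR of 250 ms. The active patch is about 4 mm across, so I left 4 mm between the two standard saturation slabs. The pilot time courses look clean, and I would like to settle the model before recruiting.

Measure your line before fitting, because soft slab edges probably admit neighbouring cortex and mix depths. Your gap gives roughly 7–9 mm on some scanners, while others need overlapping slabs even for that.

Take phase-encoded images at task timing, plus an unsaturated reference. Step down from +4 mm, measuring half-maximum width and centre signal, and enter overlap only while enough signal survives.

Forcing standard slabs to 4 mm sacrifices much of the target's signal. For your patch, program two thin, sharp bands 3 mm apart plus two thick outer bands. Verify the width, reacquire, and then fit delays.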